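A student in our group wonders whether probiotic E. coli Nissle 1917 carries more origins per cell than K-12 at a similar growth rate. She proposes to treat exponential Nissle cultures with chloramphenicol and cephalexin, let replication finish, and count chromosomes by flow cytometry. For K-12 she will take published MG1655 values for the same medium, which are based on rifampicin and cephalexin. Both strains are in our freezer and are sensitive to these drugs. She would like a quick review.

An apparent excess in Nissle could come from her antibiotic. MG1655 itself can score about a quarter higher with chloramphenicol than with rifampicin, however clean the peaks. The effect is not uniform among labs, and Nissle needs its own check. She should split three cultures of each strain between 200 µg/ml chloramphenicol and 300 µg/ml rifampicin, adding 36 µg/ml cephalexin, and compare means after at least four hours at 37 °C. Unless the drugs agree, she should compare the strains under one named drug that completes replication in both, preferably rifampicin.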